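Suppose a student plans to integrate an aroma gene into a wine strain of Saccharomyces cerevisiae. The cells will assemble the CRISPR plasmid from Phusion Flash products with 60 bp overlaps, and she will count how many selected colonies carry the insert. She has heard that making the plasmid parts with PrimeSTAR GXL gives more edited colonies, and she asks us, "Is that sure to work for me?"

It is a good bet, though no certainty in a wine strain. In the laboratory strain BY4741, a Cas9 cassette made with Phusion Flash assembles poorly, and switching the plasmid parts to GXL lifts the edited fraction about 1.5-fold.

Why should a less accurate enzyme even be a candidate? Think about what selection demands: a marker and a yeast origin. A plasmid can lose Cas9 and still give a colony, and missing parts can cost far more edits than copying errors do.

So have her test her own fragments. She should purify and dilute each, then re-amplify it with primers of about 20 nucleotides matching its very ends. Her original tailed primers won't serve, since they amplify whether or not the overlaps are there. Alongside go a correctly assembled plasmid, which must amplify, and a no-template blank, which must not. Otherwise the test needs repair.

If every fragment amplifies, she can transform. If one fails, her first move is to remake the plasmid parts with GXL, retest, and score edited colonies over total colonies.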